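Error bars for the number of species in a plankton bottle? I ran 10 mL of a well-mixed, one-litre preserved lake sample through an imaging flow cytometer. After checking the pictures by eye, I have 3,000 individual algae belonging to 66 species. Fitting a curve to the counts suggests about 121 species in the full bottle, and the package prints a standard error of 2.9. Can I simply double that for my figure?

No, your bars should be about ±21. The printed value looks like Fisher's logseries species-count formula, whose variance settles at α ln 2 whether you image a drop or the whole litre. After examining only 1%, expect a true standard error around three to five times as big.

Volume plays the role that area does in plot surveys, so take a = 10 mL and A = 1,000 mL, with s = 66 and n = 3,000. The equation s = α ln(1 + n/α) gives α ≈ 11.9. Define ω = aα/n, x = a/(a + ω) and X = A/(A + ω). Then S = α ln(1 + A/ω) ≈ 121, the unseen number is U = S − s ≈ 55, and

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x) ≈ 111.

Plot S ± 1.96√Var(S), or roughly 100 to 142.

These bars hold only if the bottle's abundances are logseries, so test the fit and say so in the caption. You can partly check by imaging another 10 mL, which should add about eight species.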